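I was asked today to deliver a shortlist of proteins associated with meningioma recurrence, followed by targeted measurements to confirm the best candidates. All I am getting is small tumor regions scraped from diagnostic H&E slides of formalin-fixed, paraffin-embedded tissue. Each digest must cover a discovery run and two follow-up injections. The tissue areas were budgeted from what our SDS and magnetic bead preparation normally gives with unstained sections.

The confirmation depends on having peptide left over, and that budget assumes staining costs nothing. But we reduce and alkylate in the lysate, which with H&E can cost up to four fifths of the yield, probably because of eosin. Equal-load discovery runs could look normal while emptying my vials.

So I need the SP3 protein clean-up first. I'll extract without DTT or iodoacetamide, bind to 200 µg of beads with 2.5 volumes of acetonitrile, and wash twice in 70% ethanol and once in acetonitrile. Once the beads are in ammonium bicarbonate, I can reduce with 10 mM DTT, alkylate with 20 mM iodoacetamide, digest and clean the peptides.

That should make the budget realistic again, but the evidence is slim and may not carry over to meningioma. I'll try both orders on matched stained and unstained sections from several surplus tumors, measuring peptides by fluorescence. If washing first brings stained yield close to unstained yield for the same amount of tissue, I'll commit the diagnostic material.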